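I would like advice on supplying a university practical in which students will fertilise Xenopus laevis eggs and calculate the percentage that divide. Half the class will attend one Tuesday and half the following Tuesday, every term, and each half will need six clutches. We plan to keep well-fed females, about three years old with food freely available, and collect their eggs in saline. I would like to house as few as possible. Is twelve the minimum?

Six can cover both Tuesdays, plus any spares you keep for failed layings. Twelve assumes that a frog is spent for months after ovulating, but she will give a comparable number of eggs just a week on.

Seek approval for 500 U hCG before the first class and the same dose seven days later, followed by at least three months of recovery. Housing fewer animals means that each has an additional procedure and a bigger corticosterone surge the second time, though this does not persist into the next cycle.

Prepare for the later class to see about two-thirds of the earlier class's cleavage percentage. Students should not conclude that the repeat injection caused this, since the day and the sperm will differ too. To find out, induce rested spares for the second Tuesday over several terms, and compare separate clutches using the same sperm.

If cleavage is low, give each bench one and a half times the eggs, drawn from several mothers, and check early whether that suffices. Book the same six frogs for both weeks.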